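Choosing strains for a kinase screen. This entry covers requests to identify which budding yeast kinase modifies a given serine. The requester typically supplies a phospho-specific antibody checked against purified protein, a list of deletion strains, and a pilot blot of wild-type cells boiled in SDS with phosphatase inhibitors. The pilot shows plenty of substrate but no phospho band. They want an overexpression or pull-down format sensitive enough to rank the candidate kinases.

The screen looks for a band that disappears, so it needs a dependable wild-type signal. Boiling cells in SDS can itself eliminate a phospho band despite inhibitors, leaving total substrate visible. A pull-down may inherit that loss. Settle the extraction before building anything.

1. Harvest one wild-type culture as two pellets at 4°C and snap-freeze them in liquid nitrogen. A shared culture excludes differences in growth.
2. Process one pellet exactly as in the pilot, to provide the reference.
3. Suspend the second in about 300 µl of cold buffer containing 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF, and protease inhibitors. Native lysis can leave phosphatases active, so substitute 8 M urea if denaturation is needed.
4. Beat with 0.5 mm glass beads for about three rounds of one minute, resting on ice to prevent warming. Aim for 5 µg/µl protein.
5. Add SDS loading buffer and divide the lysate. Keep one portion unheated and give the other five minutes at 95°C. This isolates heating from the other differences between protocols.
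6. Blot about 50 µg of each preparation on one gel for phosphorylated and total substrate. Divide phospho signal by total to compare recovery. This ratio is not the fraction phosphorylated.
7. Choose the screening protocol. A band confined to the unheated portion means no strain should be boiled. A band in both bead portions alone implicates another feature of the pilot extraction. Retain hot SDS if it gives an equal or better signal.
8. If all lanes are empty, spike in phosphorylated recombinant substrate before lysis, since directly loaded standards cannot reveal extraction losses. Then consider enrichment and culture conditions.
9. Verify the band before screening, or you may find the kinase for an unrelated protein. Require no signal from a viable site mutant or excess unphosphorylated substrate, and a size shift on tagging or truncation.

This precaution rests on qualitative evidence for a single site, and the mechanism is unknown. Most phosphoserines withstand short boiling. Treat steps 5 and 8 as suggested checks, and let your own comparison decide.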